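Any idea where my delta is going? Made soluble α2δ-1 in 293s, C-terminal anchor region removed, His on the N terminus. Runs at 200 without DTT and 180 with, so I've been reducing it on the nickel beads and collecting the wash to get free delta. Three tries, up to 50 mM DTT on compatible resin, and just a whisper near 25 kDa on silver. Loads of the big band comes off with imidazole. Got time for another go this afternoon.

Your delta is probably still in the big band. Soluble α2δ-1 from 293s tends to stay mostly one uncleaved chain, which DTT can't split. Even uncleaved, it can run about 20 kDa lower when reduced, so the shift doesn't establish cleavage. Your whisper may be a small cleaved fraction.

This afternoon, run the old imidazole eluate, boiled with SDS and DTT, on a gradient gel. Look for delta around 25 kDa, or lower and sharper with PNGase F. Blot with a delta-specific antibody if you can, since your His tag stays with α2 either way. Delta signal at 180 means uncleaved protein. You can also request MALDI with and without reduction: losing delta removes about 11 kDa plus glycans. If it's uncleaved, you may need an engineered protease site.

Only if there's plenty of free delta, incubate loaded beads in fresh 8 M urea with 10 mM TCEP, pH 8, for 45 minutes at room temperature. Collect the flow-through and two small washes. Concentrate with a 3 kDa cutoff. This delta will be denatured, so keep the complex intact for functional work.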